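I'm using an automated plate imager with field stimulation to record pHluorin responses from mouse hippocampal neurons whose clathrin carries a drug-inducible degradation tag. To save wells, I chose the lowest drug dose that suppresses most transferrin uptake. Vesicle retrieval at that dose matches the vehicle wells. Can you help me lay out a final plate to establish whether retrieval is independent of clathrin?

Fill it with higher doses and longer exposures, aiming for at least 90% loss. Choosing by transferrin can leave a quarter of the clathrin, enough for nearly normal retrieval. Expect failure nearer an eighth, even on a heated stage.

For each condition, measure uptake and initial pHluorin decay, then immunostain and divide background-subtracted clathrin signal by the vehicle value. Space conditions closely beyond 70% loss, and plot both functions against measured protein before judging independence. The literature is divided, so let this plate test whether the drop occurs in your tagged neurons.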